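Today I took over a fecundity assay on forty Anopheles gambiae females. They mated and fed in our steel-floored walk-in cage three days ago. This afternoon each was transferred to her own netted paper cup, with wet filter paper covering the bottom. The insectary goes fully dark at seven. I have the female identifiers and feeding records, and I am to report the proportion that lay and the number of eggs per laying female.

Does the steel floor matter tonight? It would if the females were laying loose in the big cage. In darkness they often scatter eggs over reflective flooring, probably confusing it with water, and I would then put the dish by their shelter under a dim overnight lamp.

But they will be laying in paper cups. Each female has wet paper directly beneath her and cannot reach the steel. Where she mated and fed has no bearing on whether I recover her eggs, so the normal dark night can stay.

Before leaving, I will check the labels, secure the netting and make sure every paper is wet enough to last. Tomorrow I will count each cup's eggs under the microscope and note any deaths. Females that have not laid can have a second night, which I will record.

The proportion laying is the number with eggs divided by forty, with deaths reported alongside it. Mean clutch size is total eggs divided by the number that laid. I can use both figures as they stand.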